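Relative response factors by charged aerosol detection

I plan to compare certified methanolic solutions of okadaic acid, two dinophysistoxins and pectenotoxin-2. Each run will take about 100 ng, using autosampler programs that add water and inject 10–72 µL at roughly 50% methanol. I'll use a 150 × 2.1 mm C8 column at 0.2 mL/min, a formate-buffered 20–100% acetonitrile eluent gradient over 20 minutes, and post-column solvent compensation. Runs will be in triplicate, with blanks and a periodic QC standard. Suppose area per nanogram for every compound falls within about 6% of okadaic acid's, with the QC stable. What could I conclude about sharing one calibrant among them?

The 72 µL injection stands out, since it is roughly a fifth of this column's liquid volume and contains 50% methanol. It could matter if analyte travelled with the solvent plug or the autosampler delivered different volumes inaccurately. These toxins are lipophilic, however, and should be retained on C8 at that solvent strength, then focused by the gradient. Modest broadening would largely preserve their areas. Your result also argues against a substantial volume effect, because delivery errors would have to cancel true response differences, compound by compound, to produce such close agreement. That is implausible, especially as similar responses are expected for non-volatile compounds at equal mass with solvent compensation.

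You could conclude that the four compounds have essentially equal mass responses, and that okadaic acid can serve as their common calibrant for charged aerosol detection under these conditions, at loads around 100 ng. Use a relative response factor of 1, and include roughly 6% for response differences in the uncertainty, alongside that of the certified calibrant.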